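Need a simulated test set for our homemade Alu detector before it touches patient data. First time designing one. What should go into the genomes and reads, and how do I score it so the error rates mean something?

Plant known insertions in a diploid genome, simulate reads, and run your whole pipeline against the unmodified reference.

1. Start with one chromosome for debugging, then scale to your real assay. Plant about 1,000 insertions, mostly heterozygous, across unique sequence, repeats and your clinical genes. Put some beside reference Alus to measure what masking costs.
2. Use varied AluY copies, especially Ya5 and Yb8, in both orientations. Include poly(A) tails of about 10 to 60 bp, target site duplications of 7 to 20 bp and some 5' truncations.
3. Add SNPs, indels and decoys such as deletions and L1 insertions. Cover 7SL RNA genes and pseudogenes, which resemble Alu but escape Alu-only masks. Make a matching Alu-insertion-free control too.
4. Generate reads with ART, matching your read length, fragment sizes and depth, then downsample to half and a quarter. Mix in unusually long and short fragments, which can cause false pair-only calls up to about one fragment length from reference Alus.
5. Fix the scoring rules beforehand, matching calls one-to-one within about 50 bp and counting duplicates as false positives.
6. Report recall, precision and false calls per sample, scoring genotypes separately. Split results by depth, zygosity, evidence type and repeat context, including distance to the nearest Alu and 7SL, with binomial intervals for proportions. About 200 insertions per group gives plus or minus four points at 90% recall.

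Tune on one simulation and score on a fresh one. Precision depends on how many insertions you plant, so false calls per sample is the more transferable figure.

Simulations miss library artefacts and will flatter your detector, so before using patient data, test HG002 within its benchmark regions and some PCR-confirmed positives.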